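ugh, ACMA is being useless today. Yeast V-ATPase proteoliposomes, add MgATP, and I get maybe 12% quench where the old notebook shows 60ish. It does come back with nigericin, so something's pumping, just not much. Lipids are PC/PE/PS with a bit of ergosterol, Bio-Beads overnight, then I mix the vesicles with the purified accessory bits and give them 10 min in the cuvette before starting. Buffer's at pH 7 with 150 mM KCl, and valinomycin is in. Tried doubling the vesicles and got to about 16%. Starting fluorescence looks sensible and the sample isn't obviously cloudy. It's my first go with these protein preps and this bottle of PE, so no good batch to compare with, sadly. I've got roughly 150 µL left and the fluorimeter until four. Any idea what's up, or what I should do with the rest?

My best bet is that too few complete pumps have assembled. If your accessory bits are V1 and subunit C, ten minutes at cuvette dilution gives them little chance. Mix 50 µL of vesicles now with a two- to threefold excess of concentrated partners over Vo, leave at room temperature, and assay portions at one hour and as late as you can. A growing quench points to assembly.

Meanwhile, check exactly what the notebook used. Wild-type V1 is autoinhibited by subunit H and reassembles poorly, so the old prep may have used a modified H. Make sure C went in, too.

Next likeliest is leakiness from residual detergent or oxidised PE. At the plateau of one run, add about 1 µM concanamycin A. Recovery within seconds suggests a leak, so give 30 µL an hour with fresh Bio-Beads and retest. If the leak persists and any accessory protein was purified in detergent, adding it to finished vesicles might be the cause, so try including it before the Bio-Beads next time. Slow recovery points back to weak pumping. Use fresh, neutralised MgATP throughout.

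Save 20 µL for a flotation and gel to check Vo incorporation, and incubate the remainder with its partners overnight. Tomorrow, measure concanamycin-sensitive ATPase activity with nigericin present, which needs no fluorimeter. Low activity implicates the proteins or assembly, while good activity with poor quenching means remaking the vesicles with fresh PE.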